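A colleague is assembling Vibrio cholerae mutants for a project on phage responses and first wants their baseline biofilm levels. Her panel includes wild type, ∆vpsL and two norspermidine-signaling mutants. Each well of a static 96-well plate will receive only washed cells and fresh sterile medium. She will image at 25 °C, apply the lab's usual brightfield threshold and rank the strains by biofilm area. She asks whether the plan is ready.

These wells receive no phage. That matters because the aggregates that can complicate scoring of such mutants arise during infection. With at least one lytic phage, cells lacking the matrix polysaccharide VPS form clumps that wild type does not, so infected plates call for checking whether the pipeline scores an infected null strain. Her baseline plate lacks that trigger, and an area cap has no purpose here. She should use replicate wells, keep one threshold for all strains and look over the masks as usual. The plan can go ahead as written.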